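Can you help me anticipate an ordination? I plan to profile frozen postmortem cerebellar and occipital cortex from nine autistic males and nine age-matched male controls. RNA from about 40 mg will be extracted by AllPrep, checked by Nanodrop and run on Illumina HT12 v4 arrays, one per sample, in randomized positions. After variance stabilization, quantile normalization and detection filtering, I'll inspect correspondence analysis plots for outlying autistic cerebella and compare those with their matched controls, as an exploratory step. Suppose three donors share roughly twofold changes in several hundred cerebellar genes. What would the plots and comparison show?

I start with the sizes of the signals. Cerebellum and occipital cortex differ across thousands of genes, so region should dominate a joint ordination. Within cerebellum, coordinated twofold changes in several hundred genes are substantial against ordinary array noise.

Could isolated dissection, extraction or hybridization errors create the subgroup? They could displace one sample, but independent accidents would have to move the same genes in the same direction three times. With randomized array positions, that is unlikely.

A shared difference, such as agonal state or RNA degradation, is more plausible, because age matching would not cancel it and Nanodrop does not measure integrity. It would have to be pronounced in these three donors particularly, which nothing here indicates. Their occipital samples offer a useful check, since donor-wide deterioration should usually affect both regions. This bears on the cause of the pattern more than its visibility.

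I expect the first axis to separate the regions, with the three cerebella displaced together on a subsequent axis, and more clearly in a cerebellum-only plot. Their occipital samples should sit among the others if the change is regional. Comparison with matched controls should recover many of those genes at roughly twofold, whereas averaging all nine cases would dilute them to about 1.3-fold. Because the same data selected the outliers, that comparison describes a candidate subgroup without independently confirming it or tying it to autism, which suits your exploratory purpose.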